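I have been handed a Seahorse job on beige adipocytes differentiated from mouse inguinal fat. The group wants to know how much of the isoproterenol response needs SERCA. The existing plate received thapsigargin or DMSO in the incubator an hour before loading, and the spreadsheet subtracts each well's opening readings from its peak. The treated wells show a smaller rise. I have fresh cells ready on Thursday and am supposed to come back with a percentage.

Those opening readings bother me, because the drug was already present. Thapsigargin can lift resting respiration, which would shrink the rise even with an identical peak. Subtracting thapsigargin-only wells would repeat the mistake by assuming that the two effects add. I need a reading from before the drug.

On Thursday I will use medium with glucose and 2% fatty-acid-free albumin and record untreated respiration, B. I will inject 5 μM thapsigargin or DMSO, read every six minutes for about an hour to get D, and add 100 nM isoproterenol to get the peak, P. Oligomycin will test ATP linkage, and antimycin A will finish the run.

After plotting the traces, I will calculate the sensitive fraction from group means as 1 − (P − B)drug / (P − B)vehicle. If only P − D shrinks, I have not shown dependence. If P − B falls too, dependence is plausible once I exclude toxicity.

A ceiling or compensation could hide a contribution, so I also want parallel FCCP wells and a SERCA2 knockdown.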